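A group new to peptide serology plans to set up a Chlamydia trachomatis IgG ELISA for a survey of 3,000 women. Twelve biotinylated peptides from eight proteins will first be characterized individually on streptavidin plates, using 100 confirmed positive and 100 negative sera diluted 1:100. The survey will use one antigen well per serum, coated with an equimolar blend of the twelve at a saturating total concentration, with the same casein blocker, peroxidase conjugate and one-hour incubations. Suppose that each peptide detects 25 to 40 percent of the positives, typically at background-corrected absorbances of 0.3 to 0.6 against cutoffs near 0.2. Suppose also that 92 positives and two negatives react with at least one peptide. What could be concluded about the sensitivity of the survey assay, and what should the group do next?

It is tempting to conclude that the assay will be 92 percent sensitive and 98 percent specific. Those figures, however, describe twelve separate wells, with a serum counted positive if any one reacts. Your survey well is a different assay.

The blocker, conjugate and incubation times are unchanged, so they should not cause a difference. The shared biotin anchor should also limit unequal capture. What does change is the amount of each peptide: at saturation, twelve peptides share a fixed number of streptavidin sites, so each gets about one twelfth of the surface it could occupy alone.

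If signal scales with peptide density, an absorbance of 0.3 to 0.6 becomes 0.3/12 to 0.6/12, or 0.025 to 0.05. Recognizing several peptides helps, but the average positive recognizes only 12 × 0.25 to 12 × 0.40, or 3 to 4.8 of them. Its summed signal would be roughly 3 × 0.025 = 0.075 to 4.8 × 0.05 = 0.24. Much of that range lies below 0.2, and you cannot count on the cutoff falling in proportion, because variation from serum binding to the plate and streptavidin remains.

The loss could be smaller. If peptide was in large excess over antibody in the individual wells, a twelfth might capture nearly as much, and reactions below the individual cutoffs could also add up. But nothing you have described establishes that excess, and wider spacing could weaken bivalent IgG binding.

The survey assay's sensitivity is therefore unknown, with a real risk that it is well below 92 percent. Before using any survey samples, run the same 100 positives and 100 negatives on the actual blend under survey conditions, set its own cutoff from the negatives, and count the positives detected. This takes only a few plates.

I expect a substantial drop, and am fairly confident of the direction but unsure of the size. Labs do differ, though, on whether small blends lose signal. If the drop is unacceptable, divide the most complementary peptides among a few wells and validate that format, preferably on fresh sera, before starting the survey.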